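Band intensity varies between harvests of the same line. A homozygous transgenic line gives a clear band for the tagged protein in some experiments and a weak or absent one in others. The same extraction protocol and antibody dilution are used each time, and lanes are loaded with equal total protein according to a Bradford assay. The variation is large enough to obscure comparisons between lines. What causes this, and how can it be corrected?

The likeliest cause is that the harvests differ biologically. Protein abundance changes with leaf age, time of day and growing conditions, even under a constitutive promoter. Rubisco content changes too, so equal total protein need not mean equivalent samples. Harvest the same organ at the same stage and hour, pool several plants, and grow all lines being compared together.

Next comes loss during handling. Freeze tissue immediately, keep it frozen while grinding, add fresh protease inhibitors and avoid thawing extracts repeatedly. Uneven transfer or reused antibody can also weaken bands, so stain each membrane for total protein, which checks the Bradford result too, and dilute antibody freshly. Finally, homozygous lines can silence, particularly in later generations or with multiple copies. In that case, return to earlier seed or choose a single-copy line.

To separate these quickly, run strong and weak extracts on one gel. If they now match, blotting was responsible. Otherwise, extract retained tissue from both harvests directly into hot SDS sample buffer. Recovery of the band points to extraction losses. If the difference persists, measure the transcript: low RNA suggests silencing or altered promoter activity, whereas steady RNA suggests regulated turnover or translation.

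For future comparisons, use at least three biological replicates and load a single-use aliquot of one reference extract on every gel.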